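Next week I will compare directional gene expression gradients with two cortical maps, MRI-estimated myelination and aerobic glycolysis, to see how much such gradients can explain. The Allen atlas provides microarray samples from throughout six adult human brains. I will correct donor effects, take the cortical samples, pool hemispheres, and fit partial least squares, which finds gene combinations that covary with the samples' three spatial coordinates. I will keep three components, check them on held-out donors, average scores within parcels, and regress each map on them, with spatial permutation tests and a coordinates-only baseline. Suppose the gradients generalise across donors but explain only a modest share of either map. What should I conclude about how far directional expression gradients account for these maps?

A modest fit could reflect either the biology or the way we defined the gradients. Donor differences are an unlikely explanation if the components hold up in brains left out of the fitting. Smoothness can make unrelated maps look associated, but the spatial permutations address that, and the coordinates-only baseline shows whether expression adds anything to position. Pooling hemispheres also costs little for largely symmetric maps, provided it means reflecting them onto one side.

The maps come from different people and different instruments than the expression data, so noise and misregistration will lower the fit somewhat. Averaging within parcels reduces both, however, and broad group patterns are fairly stable, so I would not expect this to conceal a near-complete explanation.

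What matters more is that the components are chosen to covary with straight axes within cortex alone. The better they succeed, the more they resemble three ramps. Myelination peaks in separated motor, somatosensory, auditory and visual territories, while aerobic glycolysis is high in separated prefrontal and parietal regions. Any sum of ramps is another ramp, which cannot reproduce several peaks. Our components can capture those peaks only insofar as they depart from their training targets.

Fitting across the whole brain would ask a different question of the genes. A combination that tracks the direction from brainstem to forebrain is still a directional gradient, but it need not form a ramp within cortex, and could vary between sensory and association areas. Discarding the noncortical samples removes the contrast that would identify it. Held-out donors cannot reveal that omission, because they are restricted in the same way.

We should conclude only that these three cortex-fitted gradients are reproducible and explain a modest share. I am confident that this sets no upper limit for directional gradients generally, though unsure whether others would do better. Before making the broader claim, we should fit the same model to whole-brain samples and test its cortical scores against both maps with the same controls.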